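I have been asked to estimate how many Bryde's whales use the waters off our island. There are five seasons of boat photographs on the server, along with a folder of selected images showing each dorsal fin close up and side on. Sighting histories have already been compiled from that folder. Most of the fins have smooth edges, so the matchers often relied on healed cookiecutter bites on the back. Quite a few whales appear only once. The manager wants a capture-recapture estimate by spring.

Before fitting anything, I need to trust those identities. The folder was chosen for fin outlines, yet the matches rest on pits, which can show better at a slant, probably through shading. Some single sightings could be known whales entered twice, inflating my estimate.

So I will return to the originals and recover everything with readable detail, however angled or distant, fin or no fin. Clear pictures of unmarked whales stay too. Within each surfacing, I want each animal's best frame per body region, side, and angle.

For scars, I will add only focus (1, 4, or 9) and contrast (1, 3, or 9), lower being better and 7 or less being at least good. Angle and fin visibility belong in a separate fin grade. Then a colleague and I will rematch, agreeing on several marks, one conspicuous, for every smooth-finned animal.

The benefit of slanted views is unmeasured, so I will match one season with and without them. Finally, I will draw the model's input separately, using uniform quality criteria unrelated to how scarred a whale is.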